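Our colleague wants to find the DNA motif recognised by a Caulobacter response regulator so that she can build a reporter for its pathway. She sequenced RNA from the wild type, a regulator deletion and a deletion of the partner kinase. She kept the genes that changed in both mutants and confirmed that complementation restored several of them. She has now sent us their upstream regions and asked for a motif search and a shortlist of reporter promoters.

The gene list needs another control before it can support either job. Both mutants retain an unpartnered protein. The lone kinase may phosphorylate other regulators, while the lone regulator may gain phosphate elsewhere and stay active. Shared expression changes can therefore be side effects, and complementation would reverse those too. A search on this list could find another pathway's motif and yield a reporter for the wrong signal.

She should make an unmarked, in-frame double deletion and profile it together with the wild type, both singles and the double restored with both genes at near-native expression. Strains without a complementing construct should carry empty vector.

Candidates should come from the comparison of the double with the wild type. We can then search the promoters whose expression is rescued and test regulator binding before choosing a reporter. Changes confined to the singles should be set aside as possible side effects, although genes with wide confidence intervals in the double remain undecided. Evidence on how often such lists mislead is sparse, and this comparison will show whether hers holds.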